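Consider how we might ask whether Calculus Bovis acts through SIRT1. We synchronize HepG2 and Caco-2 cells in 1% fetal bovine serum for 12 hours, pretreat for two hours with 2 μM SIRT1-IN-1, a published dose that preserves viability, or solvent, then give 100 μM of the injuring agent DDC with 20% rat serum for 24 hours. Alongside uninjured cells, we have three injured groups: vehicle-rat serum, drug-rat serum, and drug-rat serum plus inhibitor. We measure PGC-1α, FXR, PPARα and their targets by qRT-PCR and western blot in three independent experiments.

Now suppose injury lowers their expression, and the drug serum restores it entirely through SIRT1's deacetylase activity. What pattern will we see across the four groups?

Your key comparison is drug serum with and without inhibitor, where injury, rat serum and solvent are matched. The inhibitor also suppresses basal SIRT1 activity, so it could lower expression by itself. To mimic a complete block, that effect would have to be as large as the whole rescue, in cells where injury has already depressed the pathway. An injured group given vehicle serum plus inhibitor would measure this when you interpret real data, but under your premise it only pushes the inhibited group somewhat lower.

In the other direction, 20% serum could bind some inhibitor, and a reversible block would fade if you washed it out after pretreatment. Provided it stays in for the 24 hours, I would expect at most some residual rescue, without a change in the ordering.

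You should therefore see high expression in uninjured cells, low expression with DDC and vehicle serum, recovery towards uninjured levels with drug serum, and a fall back to about the injured level when the inhibitor is added. This applies to PGC-1α, FXR, PPARα and their positively regulated targets, in both mRNA and protein. Any target that FXR represses, such as CYP7A1, may move the opposite way.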